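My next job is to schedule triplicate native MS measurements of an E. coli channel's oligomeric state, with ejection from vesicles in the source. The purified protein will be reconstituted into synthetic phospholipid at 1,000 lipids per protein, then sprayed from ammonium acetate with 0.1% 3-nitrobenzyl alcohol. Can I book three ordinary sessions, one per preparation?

I'm taking an additive's strength from an existing recipe, which can mislead when the new sample differs in composition from the original. With cell-derived vesicles, at 30–50 lipids per protein, I'd use 5% plain glycerol. It steadies those aggregation-prone membranes and supercharges enough, probably because there's little lipid to shed.

That argument needs a protein-crowded membrane, though. Only my protein comes from bacteria. Its membrane is synthetic and lipid-rich, exactly the material that the stronger agent is used for.

The supercharger already matches the lipid ratio, so I'll keep the 0.1% 3-nitrobenzyl alcohol. I'll book the three sessions, make an independent reconstitution for each, and use the same emitter size and source settings throughout.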